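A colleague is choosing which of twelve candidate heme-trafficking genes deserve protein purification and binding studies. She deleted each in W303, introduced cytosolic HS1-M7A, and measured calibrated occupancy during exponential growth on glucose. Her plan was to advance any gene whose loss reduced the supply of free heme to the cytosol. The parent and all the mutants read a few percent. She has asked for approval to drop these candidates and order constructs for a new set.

The candidates should stay, because this screen had almost no ability to detect the phenotype she wanted. W303 has functional Hap1, and a few percent M7A occupancy is normal for it. The 20-50% commonly quoted comes from S288C derivatives with defective HAP1. Her parent need not be heme-deficient, and a mutant with much less free heme would look just like it.

She should verify HAP1, then read HS1 alongside M7A in the parent. HS1 should be around 70% occupied. That estimate rests on little data, and its advantage for depletion is inferred, so she should confirm that its room to fall clearly exceeds replicate noise. If it does, she should rescreen all twelve with HS1. For each strain, heme-depleted cells supply R_empty and permeabilized, hemin-saturated cells supply R_full. Occupancy is (R − R_empty)/(R_full − R_empty), with R being eGFP/mKATE2.

She can then rank the genes by reproducible loss of HS1 occupancy. Measuring total heme in the hits will help distinguish reduced synthesis from altered distribution before she purifies anything.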